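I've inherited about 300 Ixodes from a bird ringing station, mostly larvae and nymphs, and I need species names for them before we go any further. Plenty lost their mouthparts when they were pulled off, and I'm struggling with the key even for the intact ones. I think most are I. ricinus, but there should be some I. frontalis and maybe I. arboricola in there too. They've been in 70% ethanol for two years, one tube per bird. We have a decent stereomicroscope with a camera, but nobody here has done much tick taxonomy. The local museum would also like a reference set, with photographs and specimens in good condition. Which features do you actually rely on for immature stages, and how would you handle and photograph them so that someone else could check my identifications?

I would rely on palp shape, auriculae and coxal spurs, and confirm a subset by sequencing. Use Heylen and colleagues' 2014 paper on distinguishing these three species on songbirds, alongside Ticks of Europe and North Africa.

1. Give each tick a number linked to its bird, since one tube can hold several species. Separate larvae (six legs) from nymphs (eight), and check that the anal groove passes in front of the anus, confirming Ixodes.

2. Learn on intact, lightly fed nymphs. I. arboricola has short, clubbed palps and essentially no coxal spurs, and mostly comes from hole nesters such as tits. The other two have longer palps and spurred coxae. On coxa I, the internal spur is clearly longer than the external in I. ricinus, while I. frontalis has more equal spurs and more prominent auriculae on the underside of the basis capituli.

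3. For damaged ticks, use the coxae, scutum shape and whatever remains of the basis. Larvae often need setae examined under a compound microscope. Record doubtful ones as Ixodes sp., since other species may turn up.

4. Clean specimens with a fine brush and photograph them under ethanol, steadied in fine glass beads, with diffuse light. Take focus stacks of the whole tick, capitulum (both from above and below), scutum and coxae, with scale bars. Record the key and deciding characters.

5. Sequence mitochondrial 16S or COI from about five of each species and stage, plus the doubtful ones. Photograph first, then use a leg from nymphs, or puncture larvae, digest with proteinase K and recover the cuticle as a voucher.

6. Keep the best intact specimens for the museum in individual vials of 70 to 80% ethanol, with internal labels giving host, ring number, place, date and identifier. Ask the curator before clearing or slide mounting any.

Have a tick specialist check your first twenty, so that an early mistake doesn't run through all 300.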